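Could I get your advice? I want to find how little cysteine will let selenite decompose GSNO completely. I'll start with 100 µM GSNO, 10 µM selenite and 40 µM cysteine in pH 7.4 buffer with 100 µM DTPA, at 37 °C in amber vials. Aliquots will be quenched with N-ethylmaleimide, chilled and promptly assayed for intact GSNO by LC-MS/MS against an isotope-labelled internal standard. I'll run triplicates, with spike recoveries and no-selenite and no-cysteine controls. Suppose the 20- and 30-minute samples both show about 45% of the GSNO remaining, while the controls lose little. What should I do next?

A flat 45% would mean that the reaction has stopped, so longer incubation is unlikely to help. An analytical floor is a poor explanation, since a signal that large in a selective assay with a labelled standard should be real GSNO. Quenching, chilling and spike recoveries also limit handling artefacts. Cysteine can remove GSNO simply by accepting its nitroso group, but your no-selenite control says this contributes little alone, and the quiet controls likewise clear light and trace copper.

It is tempting to conclude that the thiol ran out and to scale cysteine up to about 75 µM. Exhaustion is plausible, because reducing selenite takes roughly four thiols per selenium, exactly what you supplied, and reduced selenium can spend more by cycling with oxygen. However, glutathione released from GSNO can return thiol to the pool, so conversion need not be proportional to the cysteine added.

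You would also see that plateau if the catalyst had died. Reduced selenium intermediates can collapse to elemental selenium, which becomes less reactive as it aggregates, and at 10 µM in an amber vial you would hardly notice. Neither control distinguishes this from thiol exhaustion, because neither contains the working catalyst. The distinction matters, since extra cysteine at the start might then merely outrun selenium loss, or even hasten it, and your minimum would mean something different.

I would therefore repeat the reaction, split it at 30 minutes, and add another 40 µM cysteine, another 10 µM selenite, both, or buffer, sampling over the following half hour. Give the no-selenite control the same cysteine addition so that nitroso transfer is not mistaken for a restart. If cysteine alone revives decomposition, titrate its starting concentration upward and bracket the lowest that takes GSNO below your quantification limit. If fresh selenite is required, address catalyst lifetime first. I think rescue by cysteine is the likelier outcome, but not so likely that I would skip this one-hour test.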